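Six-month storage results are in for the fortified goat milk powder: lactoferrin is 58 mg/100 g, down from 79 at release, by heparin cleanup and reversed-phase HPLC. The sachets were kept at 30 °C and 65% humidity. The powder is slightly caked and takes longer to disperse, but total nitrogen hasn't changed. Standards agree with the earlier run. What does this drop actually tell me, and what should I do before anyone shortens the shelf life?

You have 27% less extractable, heparin-binding lactoferrin, but that doesn't yet show how much is permanently damaged. Unchanged nitrogen doesn't help, because denatured protein retains its nitrogen.

The caking makes moisture uptake my leading suspect. It promotes aggregation and reaction with lactose, which can cause real loss of native lactoferrin. It also slows dissolution, so part of the drop may be incomplete extraction. Lower cartridge recovery is the third possibility, and directly injected standards wouldn't reveal it.

Test three unopened sachets alongside a cold-stored retain from the same lot, if you have one. Compare your usual preparation with 30 to 60 minutes of gentle stirring at about 37 °C, and re-extract the pellets. If the result climbs back, fix the extraction and reassay both. Spike each powder too, as poor recovery points to the method, although good recovery doesn't prove the original lactoferrin dissolved. If recovery stays below about 90%, try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 to help release and capture the protein. Recovery varies between products and labs, so recheck it in both powders.

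Measure water activity and moisture, and leak-test the seals. If moisture has risen, better seals or a foil barrier may be the answer rather than a shorter life.

If the retain stays near 79 and the stored powder near 58 with good recovery, treat the loss as real. Confirm it on another lot, then set shelf life against your label claim and intended climate, since 30 °C is ordinary storage in warm markets.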